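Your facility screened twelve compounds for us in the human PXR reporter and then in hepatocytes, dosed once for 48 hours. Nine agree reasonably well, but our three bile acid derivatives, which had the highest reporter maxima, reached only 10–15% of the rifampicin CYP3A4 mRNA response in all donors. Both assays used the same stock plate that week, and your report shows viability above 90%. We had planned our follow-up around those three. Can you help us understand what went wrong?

Most likely nothing went wrong technically, and the hepatocytes cleared your three compounds. They conjugate, hydroxylate and export bile acids efficiently, whereas most reporter lines do little of this, so a single dose may have disappeared early enough for CYP3A4 mRNA to fall again by 48 hours. A reporter can therefore be a useful guide to concentrations yet misrank the maxima. The shared stocks, good viability and agreement across donors argue against bad material, toxicity or an unusual donor.

Clearance still needs confirming, and two other explanations are worth testing. Bile acid derivatives often activate FXR, which can suppress CYP3A4 in hepatocytes, partly through SHP. The reporter may also have overstated their activity, because overexpressed PXR can amplify partial agonism and some compounds stabilize luciferase.

We suggest one small follow-up, using a single donor for the hepatocyte work:

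- Compare one dose with fresh compound every 12 hours at three concentrations, measuring mRNA at 8, 24 and 48 hours. Include vehicle and 10 µM rifampicin on both schedules. An early response that fades, or rescue by redosing, points to clearance.
- Measure parent compound by LC-MS in medium at 0, 2, 8 and 24 hours. Cell-free wells will separate cellular loss from instability or binding to plastic.
- Combine each derivative with rifampicin. A reduced rifampicin response suggests suppression or partial agonism.
- Run the three against a constitutive luciferase control. Increased signal there indicates a reporter artifact.

The quickest first step is to measure SHP, FGF19 and CYP7A1 in any remaining cDNA. A rise in the first two with a fall in CYP7A1 would indicate that FXR was still active at harvest, making suppression more plausible.

Please hold off on dropping the three until then. If redosing restores induction, your follow-up can proceed on that schedule, although rapid clearance may also limit their effect in vivo. If they persist and still induce poorly, treat them as weak hepatocyte inducers and prioritize the best of the other nine, ranked by their hepatocyte responses.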